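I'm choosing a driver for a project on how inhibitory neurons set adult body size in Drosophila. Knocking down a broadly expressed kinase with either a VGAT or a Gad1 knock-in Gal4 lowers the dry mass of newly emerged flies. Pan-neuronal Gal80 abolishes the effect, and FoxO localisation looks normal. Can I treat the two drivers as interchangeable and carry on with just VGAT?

A quick yes could credit inhibitory neurons with an effect from the insulin-producing cells (IPCs). In larvae, the common VGAT-Gal4 labels these growth regulators, Gad1-Gal4 does not, and both include GABA-negative cells. Pan-neuronal Gal80 also acts in IPCs, and normal FoxO cannot clear them, as they apparently have insulin-independent effects on size.

Your knock-ins may have different patterns, so first stain reporter crosses for Ilp2 and GABA. Examine both adults and larvae, since mass at emergence largely reflects larval growth.

Next, knock down the kinase with Ilp2-Gal4. Wherever a driver labels IPCs, add Ilp2-LexA and LexAop-Gal80 to shield them, and compare dry mass with matched controls, by sex, with and without shielding. Complete recovery implicates IPCs, partial recovery suggests multiple sites, and none points elsewhere. Verify reporter loss, because incomplete shielding can also give partial recovery.

Keep both drivers meanwhile. Attribute the effect to inhibitory neurons only once an intersectional driver, checked by GABA staining, reproduces it.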